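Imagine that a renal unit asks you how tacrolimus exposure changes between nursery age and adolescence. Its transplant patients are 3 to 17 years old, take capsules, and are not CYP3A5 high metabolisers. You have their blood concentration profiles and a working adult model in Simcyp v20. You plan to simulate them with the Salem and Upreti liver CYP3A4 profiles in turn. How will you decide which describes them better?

You might flip the liver option and compare the fits. But look at what moves with it. Salem brings a maturing intestinal curve, while Upreti leaves the intestine at the adult level throughout childhood. You have changed two organs, and you cannot blame a poor fit on the liver alone.

This is no small matter. With default Upreti, tacrolimus AUC in these children comes out about twice too high, and the youngest are worst affected. When the gut wall removes most of a dose, exposure is almost inversely related to its enzyme activity.

So set the gut yourself. With Upreti, copy the liver CYP3A4 ontogeny parameters into the intestine. Most of the AUC bias and its age trend disappear, although peaks stay around 40% high and troughs end up about a fifth low.

Not every lab gets the same result, so check yours. Keep the Upreti liver, simulate flat and Upreti guts, and plot predicted against observed AUC, peak and trough by age. Pick your gut curve from that, and use it under both liver profiles.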